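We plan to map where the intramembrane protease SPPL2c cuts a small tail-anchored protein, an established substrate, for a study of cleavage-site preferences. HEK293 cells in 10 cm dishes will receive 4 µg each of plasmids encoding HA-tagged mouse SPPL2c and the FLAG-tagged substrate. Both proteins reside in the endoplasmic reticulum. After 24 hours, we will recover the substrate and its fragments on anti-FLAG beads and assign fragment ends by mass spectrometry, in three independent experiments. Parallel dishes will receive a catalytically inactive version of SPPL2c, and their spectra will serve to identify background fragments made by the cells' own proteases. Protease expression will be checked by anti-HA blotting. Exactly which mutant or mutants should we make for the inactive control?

We need a protein that cannot cut but otherwise leaves the cells much as the active enzyme does. SPPL2c is an aspartyl protease with two catalytic aspartates, in the YD and GxGD motifs of adjacent membrane helices, so the obvious choice is to change the GxGD aspartate to alanine.

Could one substitution leave activity? The two aspartates work together to activate water, so losing either should disable the enzyme. Dimerization should not rescue it, since each subunit has its own active site. A double mutant therefore gains us little, while changing a neighbouring glycine or the PAL motif would be a less certain way to abolish cleavage.

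Could the tags or the plasmid load mislead us? Both are matched between dishes. FLAG limits which fragments we recover, but it does so equally in each condition and has no bearing on the mutation.

What else might a dead protease do over 24 hours of overexpression? It may still bind substrate. HEK293 cells have their own signal peptide peptidase in the same membrane, and that enzyme also cuts some tail-anchored proteins. If our mutant shields the substrate from it, background fragments could disappear from the control, and we would wrongly credit those cuts to SPPL2c. This is only a risk for our substrate, but it bears directly on site preferences. The HA blot would not reveal it, and removing the second aspartate would not prevent it.

So we should make one mutant, HA-tagged mouse SPPL2c with the catalytic GxGD aspartate changed to alanine. We can be very confident that it will be inactive, though less sure that it will leave background cleavage untouched. As our one precaution, we should include substrate plus empty vector in each experiment and assign to SPPL2c only the fragment ends enriched over both controls.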